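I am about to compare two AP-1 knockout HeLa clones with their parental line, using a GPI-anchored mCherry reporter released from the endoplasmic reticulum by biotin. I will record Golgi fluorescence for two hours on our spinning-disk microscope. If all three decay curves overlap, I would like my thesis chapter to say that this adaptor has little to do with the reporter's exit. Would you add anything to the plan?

Yes, add a matched set without microtubules. In HeLa cells, AP-1 knockout barely affects GPI-anchored cargo exit normally, but makes it take 1.5 to 2 times as long as in controls when microtubules are gone. Overlapping curves would miss that dependence.

Run all three lines with and without 10 µM nocodazole, maintained from four hours before biotin. Outline all Golgi stacks, confirm that treated parental cells still export, and compare half-times from the peak. If the defect grows, or intact knockouts show excess tubules, report both conditions and examine sorting.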